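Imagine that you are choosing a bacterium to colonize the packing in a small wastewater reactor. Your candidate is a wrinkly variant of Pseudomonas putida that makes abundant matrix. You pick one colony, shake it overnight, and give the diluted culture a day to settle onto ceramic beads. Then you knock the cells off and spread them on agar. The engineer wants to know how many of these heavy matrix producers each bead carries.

Before you give her a number, look at the shapes of the colonies. Matrix is expensive, and a mutant that stops overproducing it can gain ground quickly in a shaken flask. You might hope that the bead would leave such cells behind, but smooth and wrinkly cells can attach together.

With a wspF mutant of the related Pseudomonas fluorescens, you would allow for roughly a third of colonies being smooth by this point. Even that is a tentative figure, and your organism could behave quite differently. You have to check.

So start three or more cultures from separate wrinkly colonies, and plate each one twice, once as it goes into the bead tube and once as it comes off the bead. Disperse both samples well, or a whole wrinkly aggregate will count as one. Each time, divide smooth colonies by all colonies. A high starting value points to the preculture, while a rise points to the bead stage.

Now multiply the harvest's wrinkly colonies by the dilution factor and recovery volume, and divide by the volume plated. Give the engineer that number, the total, and both fractions.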